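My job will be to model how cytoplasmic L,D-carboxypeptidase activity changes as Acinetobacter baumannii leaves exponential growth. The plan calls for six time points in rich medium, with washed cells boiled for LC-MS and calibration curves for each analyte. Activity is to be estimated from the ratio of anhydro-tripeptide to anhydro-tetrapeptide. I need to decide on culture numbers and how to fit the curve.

Unequal ionization of the two compounds would be the usual objection, but separate calibration curves take care of it.

What bothers me is the unstated assumption that the incoming mixture stays constant. A recycling stream is a sample of whatever is being dismantled. If that changes over time, a model with a fixed input will assign the change to the processing enzyme.

My input is the wall, whose tripeptide stems come from periplasmic L,D-transpeptidation. Removing that activity pushes the soluble pool toward tetrapeptide just as removing the carboxypeptidase does. I don't know how much it varies across these time points. If it increases, I could report faster trimming that never occurred, and if it decreases, I could invent a shutdown. Extra cultures would only narrow the error bars around that mistake.

I'll start with three cultures, large enough to split at every harvest. One portion will give soluble fragments plus UDP-MurNAc-tetrapeptide and UDP-MurNAc-pentapeptide, since a rising tetrapeptide precursor would support inadequate trimming. Another will give muramidase-digested sacculi, so that I can follow tripeptide stems and 3-3 links directly. I'll run an ampG deletion in parallel, sampling cells and supernatant, because a trend that survives without import probably starts outside the cytoplasm. Until those measurements agree, I'll label the fitted curve as fragment composition and attach no enzyme activity to it.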